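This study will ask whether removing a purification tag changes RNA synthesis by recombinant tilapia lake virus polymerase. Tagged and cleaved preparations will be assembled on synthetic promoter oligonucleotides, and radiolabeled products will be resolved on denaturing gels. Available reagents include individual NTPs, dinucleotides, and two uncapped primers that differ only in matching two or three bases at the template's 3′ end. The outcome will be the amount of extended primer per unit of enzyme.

Primer selection will precede any comparison of preparations. The default will be two matches, placing the primer's end opposite template base 2 in the +1, or incoming nucleotide, site. Predicted duplex stability will not guide selection, because the protein sequesters base 3.

Both primers will be tested with ATP and UTP, with CTP added, and with all four NTPs. Only a primer that extends in every mix will qualify. A band lost upon adding CTP will be scored as a likely overlap problem, since CTP pairs with base 2 and probably displaces a badly seated primer. That explanation has not been measured directly, so the pattern will be checked in both preparations.

A blank no-primer lane will not count as evidence of inactivity or against competition. Activity will be established with a dinucleotide complementary to the first two template bases.

Stalled products will be assigned as primer length plus last position copied minus overlap, allowing for misincorporation bands about two nucleotides longer. The tag effect will then be estimated with the qualifying primer in the complete mix.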